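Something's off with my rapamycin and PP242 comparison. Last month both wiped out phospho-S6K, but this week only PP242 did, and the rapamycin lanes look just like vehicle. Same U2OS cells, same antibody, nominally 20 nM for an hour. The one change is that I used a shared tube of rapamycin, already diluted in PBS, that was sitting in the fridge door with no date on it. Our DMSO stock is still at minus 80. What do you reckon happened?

The shared rapamycin has almost certainly gone off. It degrades in aqueous buffer, dissolves poorly and sticks to plastic, so your cells probably got far less than 20 nM. PP242 still working shows that the cells and blot are fine.

Dilute your DMSO stock into warm medium just before use and repeat at 20 nM for an hour, alongside matched vehicle and PP242. Phospho-S6K Thr389 should disappear again. If it doesn't, check the dilution and make new stock from powder.

Make any intermediate dilutions in DMSO, and freeze single-use aliquots at 20 µM for a convenient 1:1,000 addition. Disregard this week's rapamycin lanes, and warn whoever else uses that tube.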